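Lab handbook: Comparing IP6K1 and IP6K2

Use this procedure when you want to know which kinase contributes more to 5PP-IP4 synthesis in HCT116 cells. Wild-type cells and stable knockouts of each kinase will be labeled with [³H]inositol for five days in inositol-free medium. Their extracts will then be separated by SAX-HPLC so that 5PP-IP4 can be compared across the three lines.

1. Add the double knockout. It loses much of the 5PP-IP4-matching peak but retains a remnant, which in a single knockout you could wrongly credit to the surviving kinase.
2. Confirm that this control has undetectable IP7 and IP8, with IP6 and the major IP5 unchanged. Neither single knockout can substitute, because both retain IP7.
3. Resolve radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 standards and integrate their matching peaks separately, because double deletion moves them in opposite directions.
4. Normalize to lipid counts, to allow for labeling differences, and then to wild type. With the double knockout's value as R, the net IP6K-dependent share is 1 − R. Compare each single knockout's decrease with that share. If the double knockout reaches baseline, no correction is needed.

Is this subtraction certain to recover true 5PP-IP4? No. It requires an equal remnant across genotypes, and the remnant might shift as the neighboring IP5 does. Compare the kinases by their net effects on IP6K-dependent signal, and record the remnant as unidentified.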